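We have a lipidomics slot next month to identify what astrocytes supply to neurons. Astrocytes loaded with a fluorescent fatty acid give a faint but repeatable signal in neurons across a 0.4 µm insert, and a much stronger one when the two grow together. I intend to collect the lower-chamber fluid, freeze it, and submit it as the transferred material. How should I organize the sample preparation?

First establish which fluid contains the activity you want to profile. The lower chamber samples what crossed the membrane and could lack lipid traveling in large vesicles or droplets. Your faint signal may represent only the small carriers.

Let labeled, rinsed astrocytes condition dye-free medium for about 24 hours. Remove cells at 300 × g for five minutes, preserve the floating layer, and verify that no astrocytes remain. Split the fresh medium, leaving half unfiltered and passing half through a 0.4 µm filter. Add about 500 µL per well to neurons in 24-well plates, beside ratio-matched inserts and a final-rinse control. Measure internal fluorescence at 6 and 24 hours.

Subtract background and calculate the missing fraction as 1 − (filtered / unfiltered). Check adsorption by filtering albumin-bound probe by itself.

If filtration removes activity beyond what adsorption explains, submit paired unfiltered and filtered preparations with a medium blank. Lipids depleted by filtration become candidate cargo, although identifying their carrier requires isolation and imaging. If the preparations perform alike, profiling the small fraction is defensible.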